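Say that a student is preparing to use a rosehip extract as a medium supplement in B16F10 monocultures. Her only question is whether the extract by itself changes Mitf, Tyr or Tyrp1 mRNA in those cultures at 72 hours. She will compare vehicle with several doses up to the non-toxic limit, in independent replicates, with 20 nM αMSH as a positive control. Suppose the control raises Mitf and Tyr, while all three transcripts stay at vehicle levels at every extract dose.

**1. What is the usual analysis, and where can it mislead?**

One compares extract with vehicle by 2^(−ΔΔCt), using β-actin as the reference. This can mislead when a flat result is taken to mean that an extract cannot stimulate melanogenesis. A stimulator can leave these transcripts unchanged in monoculture despite a working control, yet raise them with 0.2 nM αMSH or keratinocytes present.

**2. Does that weakness affect this student?**

No, it does not. She is asking what the extract does by itself in monoculture at 72 hours, and that is exactly what she measures. Adding low αMSH or keratinocytes would answer a different question. Whatever happened in those cultures, her answer would stay the same, so she needs no extra wells.

**3. What should she conclude?**

The rise in Mitf and Tyr with 20 nM αMSH shows that her assay works, and her doses cover the usable range. She should report that rosehip extract alone did not change Mitf, Tyr or Tyrp1 mRNA in B16F10 monoculture at 72 hours at the doses tested.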